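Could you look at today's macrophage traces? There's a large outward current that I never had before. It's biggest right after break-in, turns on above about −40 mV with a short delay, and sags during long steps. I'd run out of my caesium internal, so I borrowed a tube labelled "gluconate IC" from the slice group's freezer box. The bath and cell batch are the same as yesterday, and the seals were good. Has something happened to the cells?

Your cells are very probably fine. Going by your description, the borrowed internal is the explanation: a slice group's "gluconate IC" is almost certainly potassium gluconate, and it has revealed a voltage-gated potassium current that your caesium normally suppresses.

Activation above −40 mV with a short delay and slow inactivation fits a delayed rectifier such as Kv1.3, which macrophages commonly express. The decline after break-in could be rundown or cumulative inactivation, since Kv1.3 recovers slowly between steps.

To confirm it and get going again:

- Ask the slice group for the recipe, which is the quickest check. Look at the EGTA, ATP and osmolarity too, as these may differ from yours.
- Make fresh caesium internal and patch a few cells from the same batch. The current should be largely gone within a minute or two of break-in.
- If you want to identify the channel, hold at −80 mV and step to +40 mV every 30 to 60 seconds with the borrowed internal. Block by a few nanomolar margatoxin would support Kv1.3.

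Keep today's recordings separate from your caesium data. Potassium gluconate also gives a junction potential of about 15 mV, so unless you corrected for it, the true voltages were that much more negative than commanded. When you remake your internal, freeze a few reserve aliquots in a separate box.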